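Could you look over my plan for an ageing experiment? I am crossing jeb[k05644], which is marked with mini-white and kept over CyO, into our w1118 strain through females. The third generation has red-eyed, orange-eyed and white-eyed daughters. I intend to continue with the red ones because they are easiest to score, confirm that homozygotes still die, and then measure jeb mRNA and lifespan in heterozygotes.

Keep the orange flies. In this stock, orange marks the jeb allele, while red marks a second insertion that recombines away during backcrossing. Both are homozygous lethal, so your check would pass either.

Breed each shade separately, then test the founders by PCR with one primer in the transposon and one in flanking jeb sequence. Continue positive lines until carriers give one pigmented shade, and retest.

Don't choose by expression. The wrong line can have raised jeb mRNA, while true heterozygotes may be only about a quarter below wild type.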